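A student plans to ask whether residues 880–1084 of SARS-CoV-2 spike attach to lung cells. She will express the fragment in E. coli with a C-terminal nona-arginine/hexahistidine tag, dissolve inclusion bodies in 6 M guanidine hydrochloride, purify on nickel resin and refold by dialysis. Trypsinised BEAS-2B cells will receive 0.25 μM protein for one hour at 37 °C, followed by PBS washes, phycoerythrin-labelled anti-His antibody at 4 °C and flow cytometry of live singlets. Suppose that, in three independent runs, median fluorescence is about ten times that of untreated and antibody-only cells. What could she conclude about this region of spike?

The anti-His antibody reports tagged protein on the cell surface, whichever part of that protein holds it there. A reproducible tenfold shift on live singlets is convincing attachment, but untreated and antibody-only cells control only for autofluorescence and antibody background.

The difficulty is the nona-arginine tag. Nine consecutive arginines form a classic cell-penetrating peptide, which binds heparan sulfate and other negatively charged surface molecules and brings attached proteins with it. An hour at 0.25 μM can plausibly give substantial binding, and PBS washes remove such material poorly. Trypsinising beforehand trims some proteoglycans but leaves an anionic surface, and although some protein will be internalised at 37 °C, whatever remains outside will stain. The tag could therefore account for the entire signal, and neither control contains it. Aggregates from refolding could add to this by presenting several tags at once. Repeating the experiment simply repeats the ambiguity.

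To separate the explanations, she needs the same fragment with only the histidine tag, checked for aggregation, and an unrelated protein carrying the full arginine/histidine tag, tested at equal molarity. Binding that persists without the arginines and exceeds that of a His-tagged control protein would support a role for the spike sequence.

As it stands, she can conclude that the tagged fusion protein attaches to BEAS-2B cells, but not that residues 880–1084 have any cell-binding activity of their own.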